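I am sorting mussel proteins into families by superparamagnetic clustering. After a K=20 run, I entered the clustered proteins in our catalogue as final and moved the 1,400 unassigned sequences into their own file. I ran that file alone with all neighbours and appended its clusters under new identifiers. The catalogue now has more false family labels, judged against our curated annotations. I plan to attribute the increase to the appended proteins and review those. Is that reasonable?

Yes, go ahead. Blaming newly clustered proteins is misleading when the whole collection is reclustered at a larger K, because established clusters gain edges and their assignments can deteriorate. Your second run contained only the leftovers, and its clusters were entered separately. The original clusters have the same members and therefore the same consensus labels. With the same reference annotations and scoring rule, the additional false labels must belong to the appended proteins.

Review the new clusters in the ordinary way. For each one with at least four annotated members, assign the annotation held by at least half of those members. Count true positive (TP), false positive (FP) and false negative (FN) labels, then calculate error as (FP+FN)/(TP+FN). Report that alongside the coverage gained, and give sensitivity both with and without the remaining unclustered proteins counted as misses.

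Inspect the alignments in clusters with conflicting labels, and mark clusters with too few annotations as unverified. Keep the additions if their accuracy meets the needs of your catalogue.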